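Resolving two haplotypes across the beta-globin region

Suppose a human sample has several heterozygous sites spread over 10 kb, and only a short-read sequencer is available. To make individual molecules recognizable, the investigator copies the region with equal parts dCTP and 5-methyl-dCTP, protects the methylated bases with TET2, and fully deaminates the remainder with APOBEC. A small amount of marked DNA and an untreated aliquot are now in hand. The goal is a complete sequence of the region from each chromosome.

The most important decision is to use 5-methyl-dCTP a second time, in the PCR that follows conversion. Conventional nucleotides seem sufficient once the marks exist, yet they can produce little or no product at this length. Adding the methylated nucleotide can make the same template amplify efficiently, and its normal pairing with guanine leaves the marks intact. It may stabilize the AT-rich duplex, but the mechanism is unknown.

1. Select a long-range polymerase that reads uracil and incorporates 5-methyl-dCTP. Choose primer sites that resist conversion or convert predictably.
2. Assemble 50 µl with converted DNA, enzyme, 1× buffer, about 2 mM total magnesium and 0.3 µM of each primer. Include **100 µM 5-methyl-dCTP and 100 µM dCTP**, with dATP, dGTP and dTTP at 200 µM each.
3. Prepare a matching reaction with conventional dNTPs. Evidence for the rescue is narrow, and neither the gain nor the best ratio is established.
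4. Heat to 94 °C for two minutes. Cycle through 15 seconds at 94 °C, 30 seconds at the annealing temperature, and 10–15 minutes at 65–68 °C, adjusting for the enzyme. Methylated products may require stronger denaturation.
5. Examine samples from cycles 15 to 30 on a gel, and take the earliest with enough full-length product. If yield is low, change the methylated proportion first and the extension temperature second.
6. Sequence to at least 100-fold coverage per template, and sequence the untreated aliquot to recover the original bases.
7. Confirm about 40–60% cytosine conversion, count distinct patterns to estimate template numbers, and flag molecules that switch haplotype as chimeras.
8. Build each haplotype from at least ten templates, since each carries roughly seven substitution errors per 10 kb.

The amplified DNA is artificially methylated, which may affect later cloning, restriction digestion or direct long-read basecalling.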